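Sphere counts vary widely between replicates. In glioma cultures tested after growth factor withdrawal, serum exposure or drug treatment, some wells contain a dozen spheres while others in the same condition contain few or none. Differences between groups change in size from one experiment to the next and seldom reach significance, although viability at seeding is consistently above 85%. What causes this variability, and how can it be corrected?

The likeliest cause is uneven seeding, compounded by aggregation. Clumps and settling cells give some wells a head start, which viability counts won't reveal. Dissociate with Accutase, pass through a 40 µm strainer, confirm single cells and remix between rows. Image wells after plating and at 24 hours: immediate clumps implicate dissociation, while later ones indicate aggregation, which 1% methylcellulose limits.

Low counts also add sampling noise, which is the likely explanation if the variance roughly equals the mean. Use 10 to 12 wells per condition. If empty wells cluster at the edges, fill the perimeter with PBS against evaporation.

Standardize passage and scoring day, count spheres above 50 µm blind, and compare at least three independent experiments, paired by run. If variability persists, switch to limiting dilution with ELDA analysis. For H3K27M lines in serum, also try flasks scored at four to five weeks, since spheres may regrow from rare cells only after weeks of die-off.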